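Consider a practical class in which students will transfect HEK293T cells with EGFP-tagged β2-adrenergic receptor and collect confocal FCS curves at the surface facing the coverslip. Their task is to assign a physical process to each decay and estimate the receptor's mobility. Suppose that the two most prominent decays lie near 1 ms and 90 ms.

The earlier decay is too quick for lateral receptor movement, which makes blinking a tempting answer. It actually reflects fluorescent material diffusing within the cell, and it occurs even when no free EGFP can be detected.

Add a fast 3D diffusion term to the slow 2D term, and multiply their sum by EGFP's roughly 5 µs photophysics factor. Keeping the laser steady, double the pinhole diameter: the fast time should grow, unlike a blinking time. Next, raise the focus into the cytoplasm: the fast share should grow. Then label that component fast intracellular diffusion and estimate mobility from the slow one.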